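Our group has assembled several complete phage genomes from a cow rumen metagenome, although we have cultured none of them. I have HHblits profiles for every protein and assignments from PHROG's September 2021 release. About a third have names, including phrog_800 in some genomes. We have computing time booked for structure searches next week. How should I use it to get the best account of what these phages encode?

The natural first move is to submit only the unnamed proteins. Submit the named ones as well, because a strong family hit inherits any mistake in the family's name. Your phrog_800 hits deserve particular attention. That release calls them small terminases, but Kuttervirus members are probably deoxynucleoside kinases: they match kinase structures and lie among nucleotide metabolism genes, well away from the usual terminase pair.

Start by listing normally single roles that occur twice in a genome. Where there are two small terminases, prefer the one next to the large subunit. Run everything against pdb70, keep hits above 80% probability with E-values below 1e-3, and do not transfer a function from one small domain. Then ask which function suits each gene's neighbors.

Where fold and neighborhood point to the same alternative, let them overrule PHROG, and log the old name, release and reasons. Keep labels that fit and flag unresolved ones as uncertain. Finally, check gene order in relatives and confirm that packaging is still accounted for. The kinase assignment is computational, so your rumen phages need their own supporting evidence.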